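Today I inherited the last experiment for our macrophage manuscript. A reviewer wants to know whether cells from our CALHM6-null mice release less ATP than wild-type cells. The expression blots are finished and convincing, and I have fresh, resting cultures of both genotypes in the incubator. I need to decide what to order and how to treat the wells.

The standard CALHM1 trick is brief calcium chelation, but that draws no detectable ATP through CALHM6 and could hand me a false negative. Our blots are no reassurance, because the protein probably stays internal until activation brings it outward.

So I'll leave calcium in the medium and let ATP build up for three hours at 37°C under poly(I:C) (50 µg/ml) plus LPS (100 ng/ml), without washing. I must order ARL 67156, since every well needs 1 mM throughout to curb ATP loss. Then I'll compare how far each genotype rises above its inhibitor-only wells.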